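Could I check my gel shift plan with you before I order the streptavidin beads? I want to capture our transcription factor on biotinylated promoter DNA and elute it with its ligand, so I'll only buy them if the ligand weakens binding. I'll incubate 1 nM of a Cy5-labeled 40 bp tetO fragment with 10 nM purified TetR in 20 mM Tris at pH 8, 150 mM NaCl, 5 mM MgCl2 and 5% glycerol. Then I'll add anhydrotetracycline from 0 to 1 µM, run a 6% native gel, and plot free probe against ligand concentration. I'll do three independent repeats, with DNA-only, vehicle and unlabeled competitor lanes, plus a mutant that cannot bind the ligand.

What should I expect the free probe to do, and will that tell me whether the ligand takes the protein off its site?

With 10 nM TetR and only 1 nM operator, most of your probe should be shifted before you add any ligand. Anhydrotetracycline binds TetR as a magnesium complex and moves the DNA-binding heads so that they no longer fit the operator well. Your 5 mM magnesium supports that, so I expect free probe to rise with ligand and level off near the DNA-only lane.

The rise may come after a short lag and then be quite steep. Most of your repressor isn't on DNA, and those spare dimers will soak up the first ligand you add. Because binding is so tight, I'd expect the transition somewhere from a few to a few tens of nanomolar, depending on how much protein is active and whether you counted monomers or dimers. The midpoint will mostly reflect the amount of protein, so it won't be a ligand affinity. Some inactive protein would move it without changing your decision, and 1 µM is ample excess either way.

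Now, the gel only shows complexes that hold together during the run, so could you get free probe without the ligand doing anything? A complex that is simply fragile would also fall apart in your vehicle lane. If the solvent or the compound disturbed DNA binding nonspecifically, the vehicle or the mutant would show it. A ligand-weakened complex might finish dissociating in the gel and exaggerate the release somewhat, but that still means weaker binding, which is what you're asking.

The other readings don't worry me much. The unlabeled competitor checks that the shift is reversible binding to the DNA, and the 150 mM salt and low protein concentration should keep nonspecific sticking small. Anhydrotetracycline fluoresces well away from Cy5, so it shouldn't add to your signal. You're also measuring the appearance of free probe, which is more convincing than the loss of a shifted band that might just have stuck in the well.

If free probe rises with wild-type TetR while the mutant stays bound, you can conclude that the ligand takes the protein off its site, and I'm very confident that is what you'll see. Run it as planned, and order the beads on that result.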